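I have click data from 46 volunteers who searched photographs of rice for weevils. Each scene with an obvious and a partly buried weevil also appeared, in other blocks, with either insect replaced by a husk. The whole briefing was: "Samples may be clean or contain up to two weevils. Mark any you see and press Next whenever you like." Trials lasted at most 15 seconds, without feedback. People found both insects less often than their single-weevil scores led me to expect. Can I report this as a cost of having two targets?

Yes, provided the gap holds up in the standard calculation. Such a gap can be exaggerated when searchers get no feedback and are promised at least one target. They then persist until their first find, which lifts the single-target scores used as the benchmark. Your briefing said that samples might be clean and let people leave at will, so that promise is absent. Go ahead with the data you have.

For each volunteer, calculate the hit rate for obvious weevils alone and for buried weevils alone. Multiply these to get the rate of finding both that independent detection predicts. Subtract the observed proportion of two-weevil photographs on which both were marked. Your matched scenes already keep location and clutter comparable.

Average the differences across volunteers and give a 95% confidence interval. An interval lying above zero supports your reading that pairs are fully detected less often than expected, which is the subsequent search miss effect. In the paper, quote the briefing and list the three accuracy rates beside the estimate.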